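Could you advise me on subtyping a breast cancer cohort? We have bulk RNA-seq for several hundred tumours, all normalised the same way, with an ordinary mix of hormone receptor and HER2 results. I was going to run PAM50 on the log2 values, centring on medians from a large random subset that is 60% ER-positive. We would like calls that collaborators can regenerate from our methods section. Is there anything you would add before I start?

Add a second round of centring. With your current plan, collaborators drawing their own subset would get different answers for approximately five tumours per hundred. Lots of tumours are almost equally similar to two centroids, so even a big subset leaves enough noise to move them. Fixing the seed merely preserves one arbitrary outcome.

Begin as you intended, with at least 50–100 tumours in the subset, and label the complete cohort. Group all tumours by label and take each gene's mean log2 expression in each group. Next, add the group means and divide by the number of groups, leaving out Normal-like if it is poorly represented. Do not weight by group size, or the commonest subtype will dominate. Subtract this new reference from your original log2 values and pick the highest Spearman correlation again.

Only about one call per hundred should now vary. Verify that by comparing ten independent starts, and identify any tumours still changing. Share the reference, noting that it requires matching processing and should not move between RSEM and FPKM data. Your calls will be steadier, though evidence that they predict outcome better is limited.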